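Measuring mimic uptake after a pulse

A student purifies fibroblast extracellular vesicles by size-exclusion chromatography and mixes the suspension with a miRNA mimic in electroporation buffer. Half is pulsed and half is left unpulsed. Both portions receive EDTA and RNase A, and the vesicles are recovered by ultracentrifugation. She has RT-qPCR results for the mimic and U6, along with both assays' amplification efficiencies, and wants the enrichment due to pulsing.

When vesicles are electroporated on antibody-coated beads, mimic adsorbs to the beads and can conceal loading even after nuclease treatment. Such preparations need blocking with poly(A) before cargo is added. These vesicles, however, were purified by chromatography and pulsed in free suspension. No beads met the mimic, so the ordinary comparison is appropriate. Carrier should be left out, as it can lower measured loading in free vesicles.

For each assay, subtract the pulsed Ct from the unpulsed Ct to obtain ΔCt. Then calculate enrichment as E_mimic^ΔCt_mimic divided by E_U6^ΔCt_U6, where E is the amplification factor per cycle and equals 2 for perfect doubling. The U6 term adjusts for differences in recovery. A value reproducibly above one indicates that pulsing increased the amount of RNase-resistant mimic relative to the reference.

The normal precautions still apply. Both portions should have the same storage history. Because a pulse can also create nuclease-resistant aggregates, a claim of encapsulation needs a detergent-plus-nuclease control, in which cargo protected by a membrane should be destroyed.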